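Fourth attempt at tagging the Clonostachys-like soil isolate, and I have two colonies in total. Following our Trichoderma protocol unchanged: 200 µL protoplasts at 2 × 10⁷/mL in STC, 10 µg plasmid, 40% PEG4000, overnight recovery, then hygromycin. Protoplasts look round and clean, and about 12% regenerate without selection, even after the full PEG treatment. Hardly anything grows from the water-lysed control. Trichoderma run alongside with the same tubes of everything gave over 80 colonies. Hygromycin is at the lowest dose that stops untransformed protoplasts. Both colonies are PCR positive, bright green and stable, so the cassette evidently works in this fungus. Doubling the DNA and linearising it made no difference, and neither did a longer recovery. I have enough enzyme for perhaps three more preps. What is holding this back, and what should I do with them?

My best bet is poor DNA uptake under conditions tuned for Trichoderma, with inefficient integration second. Your controls largely clear viability, reagents and selection. I'd test the sugar in your STC and PEG first, because protoplasts can regenerate well in a sugar yet barely transform in it. Ilyonectria, in the same order, can need mannitol, though your isolate may differ.

If you only need a tagged strain, you may be finished: single-spore both colonies and compare their growth and behaviour with wild type.

If you need more, split the first prep into small reactions. Cross sorbitol, sucrose and mannitol with 25, 40 and 60% PEG4000, since either being wrong can mask the other. Use each sugar at 1.1 M in both solutions (200 g/L for mannitol, warmed to dissolve and watched for crystals). Keep your current recipe as the reference and the plating medium constant, and choose by transformant count. Plate a dilution of each without selection, and inspect some for GFP after 16 to 24 hours beside a no-DNA control. Many green cells but few colonies points to integration. Almost none suggests uptake, provided Trichoderma shows a signal by then.

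For poor uptake, use the second prep on younger germlings, digested briefly, with the best sugar and PEG mix, 10 versus 50 mM calcium chloride, and five times the protoplast concentration if yield allows. For poor integration, try adding 10 to 50 units of the linearising enzyme with the DNA, which helps in some fungi but can cause extra mutations. Spend the third prep scaling up the winner, and freeze spare protoplasts at −80°C with 7% DMSO.

If two preps bring no improvement, switch to Agrobacterium, which works in Clonostachys rosea and needs no lysing enzyme. Move your cassette into a binary vector and co-cultivate with conidia for two to three days at 22°C with 200 µM acetosyringone.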